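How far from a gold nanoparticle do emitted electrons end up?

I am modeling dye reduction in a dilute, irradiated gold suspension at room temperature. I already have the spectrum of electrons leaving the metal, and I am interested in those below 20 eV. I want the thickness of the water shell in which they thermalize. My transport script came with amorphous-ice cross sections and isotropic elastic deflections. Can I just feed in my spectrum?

Ice elastic cross sections scatter too weakly to represent liquid water, so your shell will probably come out too thick. Rescaling cannot correct all energies together.

Switch to elastic mean free paths derived from liquid microjets, taking σ_el = 1/(nλ_el) with n = 33.4 nm⁻³. Sample deflections from the accompanying (dσ/dΩ)sin θ distributions.

Not every lab finds the same benefit, so test plain water before adding gold. You should match both photoinjection distances under 2.5 eV and the roughly 7–8 nm root-mean-square radiolysis separation at 8–14 eV.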